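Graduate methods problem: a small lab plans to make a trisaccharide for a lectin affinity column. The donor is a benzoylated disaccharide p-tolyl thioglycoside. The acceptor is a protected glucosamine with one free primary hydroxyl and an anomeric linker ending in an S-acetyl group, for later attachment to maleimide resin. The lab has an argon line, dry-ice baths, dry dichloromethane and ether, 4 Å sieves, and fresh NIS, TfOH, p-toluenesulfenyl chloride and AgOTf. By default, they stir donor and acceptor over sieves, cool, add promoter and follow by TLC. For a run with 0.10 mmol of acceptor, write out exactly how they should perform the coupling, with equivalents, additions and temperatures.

We have a primary alcohol, which should couple readily, and a 2-O-benzoate to direct 1,2-trans linkage. But the benzoates also disarm the donor, and the acceptor carries its own sulfur. Both available promoters work by attacking sulfur. A thioester is less nucleophilic than a thioglycoside, but against a sluggish donor we cannot count on that margin. Premixing exposes the linker to iodonium or sulfenyl electrophiles, risking cleavage and oxidation of the group we need for the resin.

We can avoid that competition by consuming the promoter before the acceptor enters. p-Toluenesulfenyl chloride with AgOTf activates thioglycosides rapidly in the cold, leaving comparatively unreactive ditolyl disulfide. Silver also likes sulfur, but brief, cold exposure should be much less damaging to a thioester. Orthoester formation is possible, though omitting base lets the liberated acid rearrange it on warming.

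So we stir donor (0.13 mmol, 1.3 equivalents) with activated 4 Å sieves (300 mg) in dichloromethane (3 mL) under argon for 30 minutes, then cool to −78 °C. We add AgOTf (67 mg, 0.26 mmol, 2.6 equivalents) in ether (2 mL), protected from light. After ten minutes, we add p-toluenesulfenyl chloride (19 mg, 0.12 mmol, 1.2 equivalents) directly into the solution, keeping it slightly below the donor. We wait five to ten minutes for the orange colour to vanish and TLC to show nearly complete donor consumption.

Only then do we add the dried acceptor (0.10 mmol) dropwise in dichloromethane (1 mL). We stir for 15 minutes at −78 °C, then warm towards −10 °C over one to two hours, following TLC, since the exact temperature needed is an estimate. We quench with cold aqueous bicarbonate, filter through Celite, extract promptly and chromatograph.

The risk to the linker is sufficient to abandon the default, so we preactivate and add the acceptor last.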